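When you close scaffold gaps with existing contigs, a collapsed repeat can be the true bridge even though its tip disagrees with the flank. In a Newbler 2.5 assembly of mixed Dehalobacter strains, a repeat contig's body often fits several loci while its tip fits only one. Neighbouring contigs also often overlap without being joined. Demanding end-to-end agreement therefore rejects true bridges, while concatenating duplicates overlaps and imports sequence from elsewhere.

The likely reason is that Newbler collapses reads from several copies, then extends the contig into one copy's flank. Expect such tips in this kind of assembly. With other assemblers or long reads, the pattern is not established, so run the tip check below before rejecting or trimming a bridge.

One way to find bridges is to search the gap-facing 1,000 bases of each flank against all contigs with BLASTN. Workable thresholds are identity above 95% and an E-value below 1e-10. Accept local overlaps, inspect them, and repeat from the new contigs until the sides meet, allowing repeats to be reused. Depth is only a rough guide to repeats, because strain mixtures have several single-copy baselines.

Search each mismatching tip alone against your contigs. Trim it if it matches the flank at another copy of the repeat and reads anchored here do not support it. Otherwise it could mark a strain variant or the wrong repeat, so keep both paths and decide with long-insert pairs or PCR.

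Check each fill with read pairs across both junctions. If the flanks join both with and without the repeat, test the insertion first, since mapping may miss a false deletion. Also compare the fill's length with the mate-pair gap estimate. A short fill can mean tandem copies. To test for these, join two copies with 50 Ns and look for correctly spaced pairs spanning the join, which show that a tandem exists somewhere. A long fill can mean that one strain lacks the insertion.

Where the tip agrees with the flank, nothing needs trimming. Even perfect overlaps can hide a strain lacking the insertion, so look for clipped reads supporting a direct join. Unsequenced gaps, short-motif arrays longer than the reads, and unresolved ribosomal operons still need PCR and further sequencing.

So accept a high-identity local overlap despite a mismatching repeat tip, trim the tip that belongs elsewhere in favour of the unique flank, and build the consensus counting each overlap once.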